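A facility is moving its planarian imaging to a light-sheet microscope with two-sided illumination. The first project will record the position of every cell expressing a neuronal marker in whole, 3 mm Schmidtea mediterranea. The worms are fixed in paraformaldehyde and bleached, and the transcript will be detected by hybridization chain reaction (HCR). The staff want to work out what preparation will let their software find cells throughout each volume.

Write a cell's recorded signal as I(z) = B × A(z) × T(z). Here B is its brightness when fully accessible, A is relative reagent access at depth z, and T is optical efficiency. Detection requires I to stand clear of background.

Two-sided illumination improves only T, so the staining must supply B and A. Proteinase K raises A while leaving B almost unchanged. DEEP-Clear S1 raises both markedly. Therefore, incubate the bleached worms in S1 for 30 minutes at 37°C and leave out the protease, which offers nothing on top.

Rinse, prehybridize, and hybridize with 10 nM probes for two hours at 37°C. Then wash four times, 30 minutes each, in HCR wash buffer at 23°C instead of 37°C, multiplying B by about three. Amplify overnight at room temperature with 60 nM of each hairpin, wash and post-fix. Use a medium your optics accept, such as 80% glycerol. Scale S4 drives B to essentially zero.

Evidence for these gains is narrow, so plot I against z and hand-check central planes. Test the less stringent washes with no-probe and marker-knockdown animals.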